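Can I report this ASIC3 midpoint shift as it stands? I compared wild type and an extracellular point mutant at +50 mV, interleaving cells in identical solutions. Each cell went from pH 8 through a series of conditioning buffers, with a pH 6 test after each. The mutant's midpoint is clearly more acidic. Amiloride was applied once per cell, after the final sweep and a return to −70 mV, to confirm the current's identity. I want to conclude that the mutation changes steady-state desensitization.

Yes, the standard analysis supports that. Normalize each cell's test peaks to its response from pH 8 and fit 1/[1 + 10^(n(pH50 − pH))], allowing n to vary. Compare the per-cell midpoints between constructs and report the difference with a confidence interval. State the voltage, calcium concentration and conditioning time, and make the routine check that longer conditioning gives the same answer.

Seeing amiloride and +50 mV together might give a reader pause. When that charged blocker is present during conditioning, it shifts desensitization substantially at negative voltage but barely at positive voltage, where pore block weakens. A drug shift therefore cannot be carried between voltages. Likewise, losing that shift in an extracellular mutant would not establish a binding site, because the mutation might have disturbed gating.

Your amiloride arrived after the curves were complete, so it cannot have shaped them. You measured the channels' own gating under matched conditions, and your claim is about exactly that. You need no amiloride voltage series or pore mutant to make it.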